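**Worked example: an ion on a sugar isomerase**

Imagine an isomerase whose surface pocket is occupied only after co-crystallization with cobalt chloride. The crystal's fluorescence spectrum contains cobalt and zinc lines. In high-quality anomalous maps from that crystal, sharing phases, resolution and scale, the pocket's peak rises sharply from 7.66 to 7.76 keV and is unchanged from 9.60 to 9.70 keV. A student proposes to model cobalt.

The usual approach is to confirm the added metal at its own edge, which by itself can overlook a second occupant such as zinc. That matters when zinc is in the sample and its presence at the site remains untested. Here, good measurements already span the zinc edge and show no jump, so the zinc fluorescence gives no reason to put zinc in this pocket. The signal rises only across the cobalt edge. The student should go ahead and refine the ion as cobalt.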